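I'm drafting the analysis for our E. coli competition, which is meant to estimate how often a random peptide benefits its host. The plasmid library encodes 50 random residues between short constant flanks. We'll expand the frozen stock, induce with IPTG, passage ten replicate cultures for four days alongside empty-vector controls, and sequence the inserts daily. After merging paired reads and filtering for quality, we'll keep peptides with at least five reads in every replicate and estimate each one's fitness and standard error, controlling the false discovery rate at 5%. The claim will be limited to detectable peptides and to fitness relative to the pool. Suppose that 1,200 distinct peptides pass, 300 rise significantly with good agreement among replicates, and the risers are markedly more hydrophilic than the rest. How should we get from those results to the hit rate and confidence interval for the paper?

The tempting calculation is 300 out of 1,200, or 25%, with a binomial interval of roughly 23% to 28%. That treats every distinct peptide as an independent draw from random sequence space, which your pipeline hasn't established.

Each original insert is copied during stock expansion, four days of growth, PCR and sequencing, and each stage can produce a slightly altered version. Most single substitutions change the peptide, so one abundant clone could appear as dozens or hundreds of entries. Merging and quality filtering remove many sequencing errors, but a PCR error or real mutation reads perfectly well. Requiring five reads in every replicate won't reliably help, because common errors recur and mutants in the stock seed all ten cultures.

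These variants would generally track their parent. If it rises, they rise too, with good agreement among replicates and legitimately small P values, so false discovery control offers no protection. They also share its composition, which means a few successful hydrophilic clones could produce both the 300 risers and the hydrophilicity pattern. I can't tell how much of this has happened, but I am confident it needs settling before you quote a rate.

Fortunately, relatives are easy to recognize. Unrelated stretches of 50 random residues should match at only a few positions, so nearly identical inserts almost certainly share an origin. Losing rare clones and measuring against a changing pool mean matter less here, since you have already limited the claim accordingly.

I would cluster the nucleotide reads, with the constant flanks removed, into founding insert families before applying the read threshold. Sum the counts within each family, then redo the filtering, fitness estimates and false discovery correction. Report rising families divided by all detectable families, with a Wilson interval, and repeat the hydrophilicity comparison using one founder sequence per family. If the 1,200 barely collapse, your original estimate stands. If they collapse to a few dozen, both the rate and its precision could change greatly. Either way, describe it as the fraction of detectable clones that significantly outgrew the pool, since that alone doesn't show a benefit over carrying no peptide.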